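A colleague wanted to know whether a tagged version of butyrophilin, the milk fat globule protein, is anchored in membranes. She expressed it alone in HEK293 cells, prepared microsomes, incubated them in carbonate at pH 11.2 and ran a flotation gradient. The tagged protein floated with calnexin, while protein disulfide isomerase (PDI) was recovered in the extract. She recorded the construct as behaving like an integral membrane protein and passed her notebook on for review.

Her procedure and her interpretation are sound. Work on a milk protein does bring one concern to mind. In organelles from lactating mammary gland, which are filled with aggregated casein, carbonate can leave luminal protein behind, and that material can float and pass for a membrane-bound pool. Such samples call for saponin in a pH 7.4 buffer that dissociates casein micelles with EDTA, NaCl, DTT and a little Tween 20.

Her microsomes, however, came from HEK293 cells given only the butyrophilin construct. These cells do not make casein, so there are no micelles to break up. The release of soluble PDI also shows that the vesicles emptied, and the floating calnexin shows that she recovered the membranes.

She should continue with carbonate. For each replicate, she can incubate the microsomes in 100 mM carbonate for 30 minutes on ice, pellet and float the membranes, and blot matching proportions of extract and gradient fractions for the tag and both markers. The notebook entry can stand as written.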